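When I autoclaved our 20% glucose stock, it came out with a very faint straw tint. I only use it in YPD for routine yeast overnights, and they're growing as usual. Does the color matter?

No, a faint straw tint is fine for routine YPD, so keep using it. A tiny fraction of the glucose breaks down into colored products during autoclaving, too little to change the concentration meaningfully, and your yeast are growing normally.

For a paler batch next time, autoclave it in water alone for 15 minutes at 121°C and take it out promptly after the cycle, since prolonged heat deepens the color. For quantitative growth work or fluorescence imaging, use a 0.22 µm filter instead. I'd only replace a stock that turns properly brown or cloudy.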